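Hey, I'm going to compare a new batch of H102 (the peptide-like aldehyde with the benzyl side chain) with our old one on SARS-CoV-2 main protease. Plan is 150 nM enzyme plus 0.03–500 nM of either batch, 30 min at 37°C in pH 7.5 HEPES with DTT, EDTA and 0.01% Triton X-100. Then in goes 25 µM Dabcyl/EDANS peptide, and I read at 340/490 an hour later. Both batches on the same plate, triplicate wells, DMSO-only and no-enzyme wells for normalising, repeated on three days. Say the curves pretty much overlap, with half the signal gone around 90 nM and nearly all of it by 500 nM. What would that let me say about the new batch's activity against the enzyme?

Running both batches on one plate over three days makes this a fair comparison. Could H102 just be dimming the EDANS? At 500 nM or less, it is far too dilute for appreciable collisional quenching or light absorption, and there is too little to tie up micromolar product. The lost signal therefore reflects less cleavage.

The midpoint also makes sense. With 150 nM enzyme and one inhibitor per active site, you need roughly 75 nM to block half, assuming the enzyme is fully active. At 90 nM you're close to titrating it, so that number is an apparent IC50 for these conditions, and the binding constant could be much lower. That suits a batch check, because a batch containing only half as much active compound would shift the midpoint to roughly 180 nM.

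You could say that the new batch inhibits the main protease as well as the old one within this assay's precision, with an apparent IC50 of about 90 nM and nearly complete inhibition at 500 nM.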